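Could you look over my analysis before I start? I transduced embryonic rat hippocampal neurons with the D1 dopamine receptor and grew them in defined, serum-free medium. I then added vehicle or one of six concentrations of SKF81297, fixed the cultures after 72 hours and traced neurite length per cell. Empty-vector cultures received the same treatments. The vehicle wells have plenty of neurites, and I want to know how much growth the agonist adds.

Most people would first subtract the vehicle wells from the treated wells, and that is the right choice for your cultures.

That comparison becomes misleading when the host supplies the ligand for its new receptor. PC12-derived cells, for instance, release dopamine and apparently stimulate themselves once given D1. They need an antagonist during growth, followed by washout and dopamine depletion with reserpine during the assay. You are using hippocampal neurons, which receive their dopamine from elsewhere in the brain. Those inputs are gone in your cultures, and neurites in vehicle wells are expected because young neurons normally grow them.

Go ahead as follows.

1. Average neurite length per cell within each well.
2. Within each neuron preparation, calculate the response as mean length with agonist minus mean length with vehicle.
3. Plot that response against concentration, treating independent preparations as your replicates.
4. Do the same for the empty-vector cultures to see how much of the effect depends on the added receptor.

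Your existing images will serve, and the culture conditions can stay as they are.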